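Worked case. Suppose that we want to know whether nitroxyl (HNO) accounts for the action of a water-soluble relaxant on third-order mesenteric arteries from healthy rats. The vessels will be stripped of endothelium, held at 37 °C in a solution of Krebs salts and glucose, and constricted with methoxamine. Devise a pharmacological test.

Endothelial mediators might seem the obvious complication, but the endothelium will have been removed.

The harder problem is that an unstable messenger must be recognised indirectly, by the loss of its effect when it is scavenged. Any competing reaction that yields a different, equally effective messenger can conceal that loss.

L-cysteine is the standard HNO scavenger, and the proposed solution does nothing to restrain metal-catalysed reactions. Oxidation of HNO to nitric oxide by copper is the probable competitor, although this has not been demonstrated. Whatever the mechanism, 3 mM cysteine can fail to inhibit a known donor within minutes of its addition in healthy rat mesenteric arteries with intact endothelium, and denuded vessels may behave likewise. Coincident curves would invite a false exclusion of HNO.

Begin by supplementing all buffer with about 26 µM EDTA, since chelation restores the inhibition. Obtain complete curves for the relaxant and for Angeli's salt, the positive control, each alone and five minutes after 3 mM cysteine. Give every experimental group its own control.

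Score a decrease in either pEC50 or maximal relaxation as inhibition. When both agents are inhibited, HNO is supported, though unproved. When only Angeli's salt is, extracellular HNO is unlikely. When neither is, record an assay failure.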